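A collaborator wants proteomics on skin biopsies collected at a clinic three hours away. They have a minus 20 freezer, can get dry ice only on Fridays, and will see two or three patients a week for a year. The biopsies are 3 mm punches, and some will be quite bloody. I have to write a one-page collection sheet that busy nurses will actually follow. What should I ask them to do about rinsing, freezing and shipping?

I'd ask for a quick saline rinse, immediate dry freezing at minus 20, and a same-day Friday courier on dry ice. A week at minus 20 is a reasonable compromise for protein abundance work, provided all samples are handled alike.

Supply prelabelled kits, and put this on the sheet:

1. Wear gloves. Take the research biopsy before opening any formalin, and never put it in formalin.
2. Swirl every biopsy, bloody or not, in 10 mL of fridge-cold sterile saline for 10 seconds. Repeat in a second pot, then stop even if it is still pink.
3. Blot gently on clean gauze.
4. Put it in the empty screw-cap cryovial, one biopsy per tube.
5. Place it in the cold block in the freezer within 10 minutes.
6. Record the study ID, body site, date, biopsy time, freezer time and bloodiness (none, some or heavy). If anything goes wrong, keep the sample and note it.
7. On Friday, bag the tubes with absorbent material and move them straight into the insulated shipper with 3 kg of dry ice. Never seal the shipper airtight.
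8. Text the lab when it leaves. If collection is missed, return the tubes to the freezer and call us.

Before starting, check that the freezer is manual defrost, since frost-free models warm up repeatedly. Give them a temperature logger and an aluminium block to keep inside it. Agree on one anaesthetic protocol, arrange the specimen and UN1845 dry ice labels yourself, and have someone ready on Friday afternoons to transfer tubes to minus 80.

If weekly couriers cost too much, shipping every two to four weeks is workable, but record storage time and keep it balanced between groups. Phosphoproteomics needs snap freezing, so book those patients on Fridays or supply a liquid nitrogen dry shipper.

Pilot the whole process on two or three biopsies first, and watch a nurse use the sheet.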